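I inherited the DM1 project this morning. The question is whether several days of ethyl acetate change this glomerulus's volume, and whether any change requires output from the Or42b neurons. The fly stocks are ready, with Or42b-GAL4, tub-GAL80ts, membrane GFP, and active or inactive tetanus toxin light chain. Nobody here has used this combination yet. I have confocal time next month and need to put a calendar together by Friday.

The natural first move is to put fresh adults at 30°C for ten days, so that GAL80ts is thoroughly off. But my readout is anatomy, and this toxin can damage axons even when it appears only in adulthood. Youth and strong expression both make that worse. A damaged DM1 could look small or fail to grow, and I would blame silencing. The inactive line wouldn't rescue me, because both explanations require active toxin. I need to treat warmth as dosage and use as little as works.

First, I'll rear everything at 17°C and leave the adults there for about eight days. It's tempting to drop that wait, but it is what makes them less susceptible.

Next, I'll move them to 27.5°C for about four days, with ethyl acetate or air throughout, and dissect around day 12. Inactive-toxin flies get the identical calendar. Any extension would need separate validation.

These settings come from observations in one receptor class, and some damage may remain. Since our combination is untested, I'll pilot a few ages, temperatures and durations before the main run. Someone else can code the slides, and I'll score the GFP for beading, fragmentation and missing axons before measuring volumes. If I see injury, I'll go older, cooler or shorter.

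Going too gently could leave transmission working, so I'll also image projection neuron odor responses and take the mildest condition that blocks output.

For the odor question, I'll calculate each volume divided by the median air-exposed volume of the same genotype. For silencing alone, I'll compare raw volumes, since that division removes baseline differences.

Two limits belong in the write-up. The toxin can also stop neuropeptide release, so I can't pin an effect on acetylcholine alone. And by waiting eight days, I give up seeing any plasticity confined to very young adults.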